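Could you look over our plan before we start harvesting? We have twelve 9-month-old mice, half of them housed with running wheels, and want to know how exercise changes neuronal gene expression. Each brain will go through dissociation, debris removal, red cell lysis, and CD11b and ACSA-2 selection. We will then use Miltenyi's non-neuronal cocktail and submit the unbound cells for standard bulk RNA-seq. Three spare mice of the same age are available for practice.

A negatively selected fraction contains every cell that the antibodies failed to label well. This cocktail can reach 90% purity or more, yet it can also let endothelial cells or oligodendrocytes through. If their abundance differs in your runners, their transcripts will look like a neuronal response to exercise. Use the spare mice to settle this first.

1. Run your current protocol once and test the product by RT-qPCR. Compare neuronal Map2 and Tubb3 with endothelial Pecam1 and Cldn5, oligodendrocyte Olig2, glial Aif1 and Gfap, and pericyte Kcnj8 and Rgs5.
2. If oligodendrocytes persist, try an anti-O4 MicroBead depletion before the cocktail in the next preparation.
3. Spin the glia-depleted cells at 300 × g for 10 minutes at 4°C. Take them up in 80 µL of ice-cold DPBS with calcium, magnesium and 0.5% BSA.
4. Incubate with 20 µL of cocktail for 5 minutes at 2–8°C.
5. Without washing, add 20 µL of anti-biotin MicroBeads. **If endothelium persisted, add 10 µL of CD31 MicroBeads at the same time.** Leave for 12 minutes at 2–8°C.
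6. Make up to 500 µL, apply to a rinsed LS column in the magnet, and pool the flow-through with two 1 mL washes.
7. Count the cells and quantify their RNA. You might recover only about 24,000 cells, or 450,000 and upward. If you cannot count on roughly 100 ng per mouse, switch all twelve samples to one low-input method, such as 3′-end sequencing with unique molecular identifiers.

Outcomes are inconsistent between laboratories, and support for the CD31 addition is anecdotal. Verify it by dividing a practice suspension and giving the beads to only one half. Ct(Cldn5) − Ct(Map2) should be higher in that half, with each cycle indicating about twofold less relative endothelial signal. If contamination lingers, titrate the beads while tracking neuronal recovery, then fix the protocol for both groups.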